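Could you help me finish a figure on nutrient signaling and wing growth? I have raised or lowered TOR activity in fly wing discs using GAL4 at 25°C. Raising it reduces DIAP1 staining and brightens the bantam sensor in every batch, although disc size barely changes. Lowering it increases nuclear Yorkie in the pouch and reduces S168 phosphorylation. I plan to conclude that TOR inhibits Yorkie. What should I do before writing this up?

Measure Yorkie (Yki) transcriptional output before making that claim, because both halves of your figure can mislead. High TOR can lower DIAP1 and bantam with no detectable change in Yki activity. Both protect against apoptosis, so a response promoting death could lower them together in every batch. Low TOR can make Yki look activated while its target binding and output actually fall.

1. Put most of your effort into reporters. Examine fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer in both conditions, with Yki knockdown to demonstrate a detectable decrease. At your temperature ex-lacZ can miss TOR inhibition, so also try stronger induction at 29°C with matched controls.
2. Compare DIAP1 staining with the diap1 reporter. Protein loss without reporter loss points to a route that bypasses Yki.
3. Present localization and phosphorylation beside the transcription data. Nuclear Yki with falling reporters means reduced activity.
4. Where readouts disagree, perform Yki chromatin immunoprecipitation at diap1 and bantam. Collect 150–200 discs per genotype and include IgG, unrelated-locus and Yki-knockdown controls. Expect just two- to threefold enrichment at diap1 normally, and roughly half the occupancy under strong inhibition. To get enough inhibited tissue, let discs grow, then induce inhibition throughout them 8–10 hours before dissection.
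5. Stain the high-TOR discs for active caspase, since their ordinary size may reflect extra growth offset by death. Restore DIAP1 or bantam at levels that cause no overgrowth alone, and look for enlargement.

Claim reduced Yki activity wherever reporters fall, ideally with reduced occupancy and stable unrelated genes. For now, report the DIAP1 and bantam decreases and say that a Yki-independent explanation is favored. That explanation rests on limited, mostly qualitative negative evidence, and the mechanism is unknown, so quantify your reporters against the knockdown control.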